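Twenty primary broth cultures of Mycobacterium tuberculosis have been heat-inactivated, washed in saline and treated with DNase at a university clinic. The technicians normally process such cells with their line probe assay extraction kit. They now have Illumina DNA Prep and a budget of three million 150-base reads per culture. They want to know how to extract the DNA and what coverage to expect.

Reads arise when a transposase tags double-stranded DNA and a polymerase amplifies the fragments. An extraction must therefore supply usable template without blocking either enzyme.

Alkaline GenoLyse lysis seems to violate the first requirement. However, libraries need only enough surviving or re-formed duplex DNA, and purified extracts can perform like CTAB extracts. The mechanism is unproven.

The second requirement motivates purification. Lyse with GenoLyse, allowing ten minutes at 95°C, and clear at 21,000 × g for ten minutes. Precipitate 190 µL with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol for an hour at −20°C. Pellet for ten minutes at 4°C, wash with 70% ethanol, dry, redissolve in 20 µL of water and apply one volume of AMPure XP beads.

Yield cannot show whether enzymes will work, as high-reading but unusable Xpert buffer extracts illustrate. Screen with a roughly 600 bp mycobacterial PCR, then assess libraries.

Assuming 80% mapping, mean depth cannot exceed 3,000,000 × 150 × 0.8 ÷ 4,400,000, or about 82×. Expect a median near 65×. Since evidence is limited, confirm this on individual cultures.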